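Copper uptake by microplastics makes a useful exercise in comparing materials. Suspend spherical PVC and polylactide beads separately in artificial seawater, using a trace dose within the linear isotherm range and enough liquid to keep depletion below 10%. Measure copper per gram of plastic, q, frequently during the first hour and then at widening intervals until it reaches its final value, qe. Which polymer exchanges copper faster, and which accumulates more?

Answering requires separating the late exchange constant k from the brief, high flux that accompanies developing diffusion layers. This opening phase may deliver half the copper. A single exponential through the origin merges the two, and can exaggerate k severalfold and favour the wrong polymer despite small fitting errors.

Obtain preliminary values from q = qe − (qe − q0)exp(−kt). It is essential both to leave q0 adjustable and to exclude the origin from the data.

Next, describe the opening phase explicitly by fitting the numerical solution of dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], with q(0) = 0 and four positive parameters. Seed the initial rate r0 at q0/τ for various relaxation times τ. Favour this solution when different seeds converge and systematic early deviations disappear. Retain the preliminary fit if the transient finished before sampling began.

Finally, calculate K = qe/Cw, with water concentration Cw also per unit mass, and ku = K·k. Compare k for exchange and K for accumulation. Stronger partitioning can give a polymer the higher uptake constant ku even when its k is lower.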